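It is tempting to read frequent wins in a two-player button game as good coordination. Yet when winning means pressing almost together after a cue, players who merely race often succeed, because fast reactions are naturally alike. Real partners must therefore beat artificially paired players. A fair chance baseline retains whatever makes success easy for incidental reasons.

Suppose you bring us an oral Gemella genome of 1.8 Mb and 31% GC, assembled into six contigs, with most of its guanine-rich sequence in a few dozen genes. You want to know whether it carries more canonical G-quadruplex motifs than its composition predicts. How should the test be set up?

Your count also has an easy route upward. Concentrated guanine produces chance motifs as speed produces chance wins. Shuffling whole contigs disperses it, which is like judging racers against players with scattered timing: the baseline drops, and enrichment is overstated.

In low-GC genomes, apparently excess motifs often occupy G-rich patches a kilobase or more long, so the scale of shuffling can decide your result. We advise shuffling within non-overlapping 1-kb windows, preserving dinucleotides, and rejoining them in order. Scan both strands of the genome and about 1,000 randomizations, then repeat at 200 bp to check sensitivity. Report a whole-contig baseline too, but rest any claim on the 1-kb result.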